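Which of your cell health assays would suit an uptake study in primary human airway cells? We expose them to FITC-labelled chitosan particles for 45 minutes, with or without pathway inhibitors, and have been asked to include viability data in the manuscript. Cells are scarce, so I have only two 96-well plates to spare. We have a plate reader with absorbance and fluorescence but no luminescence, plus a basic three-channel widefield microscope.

I'd use a resazurin assay, followed by Hoechst and propidium iodide imaging in the same wells. That gives you metabolic activity, membrane integrity and cell number from one plate, with little interference from FITC.

1. Set up triplicates of vehicle, particles alone, each inhibitor alone, and each combination. Include a dead control, using 0.1% Triton X-100 for ten minutes, and cell-free wells with and without particles to check interference.
2. Match your uptake protocol, including the pretreatment and 45-minute exposure, then wash gently twice. If the chitosan is in acidic buffer, match the vehicle's pH.
3. Add resazurin at about 44 µM for one to two hours at 37 °C. Read at 560 nm excitation and 590 nm emission, subtract blanks, and normalise to vehicle.
4. Add Hoechst 33342 and propidium iodide, each at about 1 µg/mL, for 15 minutes. Image without fixing and count total and dead nuclei, since a lower total reveals cells lost during washing.

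Use the second plate for an independent repeat, ideally with another donor.

An absorbance LDH assay is the better choice if you have more uptake runs planned, because it uses their supernatants and needs extra cells only for a lysis control. Chitosan can bind the enzyme, so check a lysate with and without particles. Skip calcein AM, which overlaps with FITC.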